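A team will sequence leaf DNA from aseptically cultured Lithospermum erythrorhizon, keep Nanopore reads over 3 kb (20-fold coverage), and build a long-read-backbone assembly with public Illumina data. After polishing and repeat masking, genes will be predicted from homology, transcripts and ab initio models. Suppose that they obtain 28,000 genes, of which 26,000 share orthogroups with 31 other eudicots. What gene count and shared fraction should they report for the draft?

In a long-read-backbone assembly, the Nanopore reads determine which sequences are joined into contigs, while the Illumina data mainly supply base accuracy. Gene prediction then runs on the masked contigs, and orthogroup clustering identifies proteins with relatives in the other species.

Could some of those genes belong to microbes? To shift the totals appreciably, foreign DNA would have to assemble well enough to contribute many hundreds of gene models. The long reads come from aseptically cultured leaves, which should contain very little of it, and contaminants confined to the public Illumina data would have no long-read backbone to join. The orthogroup result agrees with this, since a large microbial contribution would swell the unshared group, which holds only 2,000 genes, an ordinary proportion for lineage-specific genes and imperfect models. Contamination is therefore unlikely to affect the rounded figures.

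The team should report **28,000 predicted protein-coding genes, of which 26,000, or about 93%, share orthogroups with the 31 other eudicots**. The remaining 7% or so have no shared orthogroup in this comparison.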